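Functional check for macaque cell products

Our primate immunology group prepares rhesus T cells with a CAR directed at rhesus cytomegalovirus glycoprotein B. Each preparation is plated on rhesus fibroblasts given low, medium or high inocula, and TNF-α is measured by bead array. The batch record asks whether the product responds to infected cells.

The usual practice is to accept rising TNF-α as proof, but larger inocula also yield more virions, whose glycoprotein B may activate the CAR directly.

1. Titrate purified virus onto 50,000 T cells alone, at 0 and 0.5–8 infectious units per cell, to test particles separately.
2. Read TNF-α at 24 hours beside irrelevant-CAR and untransduced cells, to establish whether any response depends on the receptor.
3. Record infected-cell recognition only with independent support, such as surface antigen plus specific lysis, since secretion can occur without targets.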